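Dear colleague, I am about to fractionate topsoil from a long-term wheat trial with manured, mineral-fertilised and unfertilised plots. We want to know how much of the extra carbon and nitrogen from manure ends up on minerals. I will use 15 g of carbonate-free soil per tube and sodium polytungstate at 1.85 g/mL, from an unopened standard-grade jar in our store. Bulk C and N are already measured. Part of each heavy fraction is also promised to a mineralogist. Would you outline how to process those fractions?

Start by analysing that jar for C and N. Standard polytungstate can hold enough nitrogen to inflate your budget substantially, so buy a low-nitrogen grade if necessary.

Purity matters because the budget samples should never be washed. Replacing the dense liquid with water frees organic matter from the sodium-laden pellet, and faster centrifugation cannot bring back what has dissolved. Three changes of water typically forfeit on the order of a tenth of the soil's carbon, and your treatments may not lose equally.

After the final spin, withdraw as much liquid as possible. Transfer each pellet to a preweighed dish, retaining the transfer water, and dry it to a steady weight at about 50 °C. Weigh soil and salt together, then mill the whole lot.

For each element, multiply the analyser's concentration by this combined mass and divide by your 15 g, expressed as dry soil. Add the light pools and compare with the bulk value. Nitrogen recovery over 100% points to contamination.

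Run separate tubes for the mineralogist, and wash only those.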